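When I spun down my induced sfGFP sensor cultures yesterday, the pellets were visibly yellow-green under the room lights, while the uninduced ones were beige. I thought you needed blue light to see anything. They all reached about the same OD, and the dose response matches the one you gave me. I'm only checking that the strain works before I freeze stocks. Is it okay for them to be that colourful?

Yes, that's normal for well-expressed sfGFP. It absorbs the blue part of ordinary room light and emits green, and pelleting concentrates it enough to see by eye. With beige uninduced pellets, similar ODs and the expected dose response, your strain is working.

Go ahead and freeze stocks from an uninduced culture grown with the usual selection, in 15 to 25% glycerol at −80 °C.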